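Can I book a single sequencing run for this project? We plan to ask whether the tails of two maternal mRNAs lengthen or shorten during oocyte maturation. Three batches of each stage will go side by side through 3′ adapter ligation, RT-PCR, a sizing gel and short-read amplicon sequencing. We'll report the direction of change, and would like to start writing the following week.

Relying on one library method can hide errors that all its replicates share. In chemistry, a ring's calculated aromaticity can pass an internal diagnostic yet change with the computational method. With tails, the danger comes when you interpret composition: amplicons can show uridine rivaling adenosine at the first position when independent preparations find little.

You, however, want only the direction of a length change between stages processed together. That trend agrees with gels even where composition is inconsistent, and your plan already includes the gel.

Book the one run. Compare length distributions between stages within each batch, show the gel alongside, and report whether each tail lengthens or shortens.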